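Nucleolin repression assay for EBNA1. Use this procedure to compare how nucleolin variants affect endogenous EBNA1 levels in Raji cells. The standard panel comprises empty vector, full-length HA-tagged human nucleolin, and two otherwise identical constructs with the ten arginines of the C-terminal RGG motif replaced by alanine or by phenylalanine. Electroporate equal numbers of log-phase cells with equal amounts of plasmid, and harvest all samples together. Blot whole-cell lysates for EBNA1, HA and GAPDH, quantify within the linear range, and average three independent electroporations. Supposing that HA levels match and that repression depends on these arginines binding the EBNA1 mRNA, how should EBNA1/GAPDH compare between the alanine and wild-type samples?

I start with what the substitution does. Alanine removes the charge and hydrogen bonding that the RGG arginines offer the EBNA1 mRNA quadruplex, so on the stated assumption this variant should lose repression. Endogenous nucleolin remains in every sample, so I am comparing the extra repression each construct adds.

Could electroporation obscure that? The pulse and plasmid DNA stress Raji cells, but all samples share them, including empty vector. Only some cells take up plasmid, and existing EBNA1 is long-lived, so the bulk change will be diluted. As a rough illustration, halving EBNA1 in half the cells lowers the total by a quarter. Very poor delivery or an early harvest could hide the difference, but wouldn't reverse it, and wild type against empty vector shows whether the assay has enough range.

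I also consider the HA tag, which caspases can cleave in dying cells. Both constructs carry the same tag, so it would take substantially different cell death to distort their matched signals, and I have no reason to expect that. The tag doesn't supply a replacement RNA-binding surface, and whole-cell lysis avoids selective loss of nuclear EBNA1 relative to GAPDH.

I therefore expect EBNA1/GAPDH to be higher with the alanine variant than with wild-type nucleolin. The alanine sample should sit near empty vector, while wild type falls below both, by an amount that depends on delivery and harvest time.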